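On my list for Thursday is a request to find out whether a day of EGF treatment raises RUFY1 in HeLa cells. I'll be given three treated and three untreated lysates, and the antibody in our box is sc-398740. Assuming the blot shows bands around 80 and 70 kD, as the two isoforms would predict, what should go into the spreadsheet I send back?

My first instinct is to total the pair. But in HeLa this antibody's 70 kD band is non-specific: it stays put when RUFY1 is silenced, however well its size fits the short isoform. Carrying a fixed background in every lane would shrink any rise caused by EGF. The 80 kD band is the long isoform, so that is all I can claim to measure. I'll quantify that band alone, normalize to α-tubulin, divide treated by untreated, and send back one column headed "long-isoform RUFY1."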